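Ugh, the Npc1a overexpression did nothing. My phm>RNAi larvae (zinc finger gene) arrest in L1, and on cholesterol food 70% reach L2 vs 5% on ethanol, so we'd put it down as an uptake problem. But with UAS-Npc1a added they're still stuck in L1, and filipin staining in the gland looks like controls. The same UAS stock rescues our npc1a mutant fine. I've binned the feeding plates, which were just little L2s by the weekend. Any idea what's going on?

My bet is that it isn't an uptake problem, and that your zinc finger is needed to express one or more ecdysone synthesis enzymes. The little L2s are the clue. Extra cholesterol can push most larvae with a weakened pathway through one molt, so 70% vs 5% at L2 doesn't locate the defect, whereas a true supply problem should give near-normal development. That also fits the normal filipin and failed Npc1a rescue. Among single targets I'd suspect neverland or spookier, since both depend on zinc finger factors (Séance, Ouija board and Molting defective).

Repeat the feeding with ethanol, cholesterol, 7-dehydrocholesterol, ecdysone and 20E, plus 5β-ketodiol if you can get it. Include your npc1a mutant as a reference for full cholesterol rescue. Use about 0.5% sterol or 0.5 mg/g hormone in yeast paste, refresh it daily, and keep the plates until everything pupariates or dies, staging by mouth hooks. Compare each precursor's L3 fraction with ecdysone's. A jump to full rescue at 7-dehydrocholesterol points to neverland, and at ketodiol to the Black Box. Gradual improvement suggests the whole pathway is turned down, though dose or uptake could mimic that. So run qPCR for nvd, spok, sro, phm, dib and sad on dissected ring glands, delaying RNAi until L2 with Gal80ts to get L3s. If just one drops, try restoring it with a UAS transgene.

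If they're all down, suspect a shared regulator, but check gland size, since a poorly developed gland could do the same. If they're normal and cholesterol does eventually give pupae, go back to sterol handling independent of Npc1a, starting with noppera-bo.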